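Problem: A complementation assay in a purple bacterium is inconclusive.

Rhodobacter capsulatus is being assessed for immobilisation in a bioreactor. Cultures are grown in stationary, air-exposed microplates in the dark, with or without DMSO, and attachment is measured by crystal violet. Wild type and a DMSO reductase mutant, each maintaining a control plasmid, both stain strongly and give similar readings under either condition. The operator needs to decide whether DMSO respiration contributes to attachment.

Possible cause: Stain at the air–liquid boundary may be overwhelming a response on the well bottom, where oxygen runs short. Control plasmids can increase this ring, although the mechanism and the range of affected species are unknown. When only the bottom changes, the overall fold change is 1 + f(k − 1), where f is its untreated share and k is its own fold change. A small share makes even a substantial response hard to see.

Diagnosis: Existing extracts cannot be unmixed, so repeat the assay. The first three steps matter most.

1. Set plasmid-free wild type and mutant beside the control-plasmid and complemented strains, with and without DMSO. Use 200 µL in flat-bottom strip wells, and select the primary readout in advance.
2. Photograph the stained, dried wells laterally and from below. Rate ring and bottom independently while both are intact.
3. Compare strains with and without plasmid. Heavier rings in carriers implicate the vector or selection. Judge the gene's role from the plasmid-free pair.

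Remedy: If rings are slight and uniform, retain whole-well readings. If they are dominant or strain-dependent, continue.

4. Cover the bottom with 50 µL of 30% acetic acid, keeping the tip off the walls. After 15 minutes, lidded and undisturbed, combine the entire extract with 50 µL of solvent in another plate.
5. Soak the remaining stain in 250 µL for 15 minutes, then withdraw 100 µL to read.
6. Record absorbance at 590 nm with matching processed blanks. Calculate (absorbance − blank) × dilution factor × extraction volume. The dilution factor is 2 for the bottom and 1 for the ring.
7. Contrast each strain's DMSO response in bottom, ring and combined amounts.

Verification: Sequential extraction has not been validated. Confirm that step 4 leaves a clean bottom and an undamaged ring, and that combined amounts match replicate wells dissolved in one go. Failing that, use bottom imaging. Establish restored reductase activity through dimethyl sulfide production.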